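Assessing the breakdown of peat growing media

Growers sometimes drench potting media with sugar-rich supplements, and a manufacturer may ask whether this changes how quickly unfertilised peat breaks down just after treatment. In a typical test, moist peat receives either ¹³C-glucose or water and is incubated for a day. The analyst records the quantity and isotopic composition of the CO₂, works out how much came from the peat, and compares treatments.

This comparison measures peat carbon lost as gas, which may understate breakdown. Sugar-fed organisms can respire less peat while attacking more of it for nitrogen. Their uptake also conceals ammonium production, so a parallel ¹⁵N pool dilution assay is required.

Prepare three extra jars per replicate of each treatment, matching moisture. Blend in 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. At 0, 4 and 24 hours, shake 10 g with 50 mL of 1 M KCl for an hour and filter. Collect ammonium on acid traps by three days of MgO diffusion. Determine ammonium-N per unit mass, M, and its ¹⁵N atom% excess, E. Over an interval t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, this becomes (M/t) × ln(E₀/Eₜ). Compare intervals, since steady rates are assumed.

Subtract control values from both fluxes and read them together. Matching signs strengthen the inference. Lower peat respiration with higher mineralisation is decoupling, which suggests faster breakdown without proving it. The pattern rests on sparse forest-soil evidence, so test each medium directly.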